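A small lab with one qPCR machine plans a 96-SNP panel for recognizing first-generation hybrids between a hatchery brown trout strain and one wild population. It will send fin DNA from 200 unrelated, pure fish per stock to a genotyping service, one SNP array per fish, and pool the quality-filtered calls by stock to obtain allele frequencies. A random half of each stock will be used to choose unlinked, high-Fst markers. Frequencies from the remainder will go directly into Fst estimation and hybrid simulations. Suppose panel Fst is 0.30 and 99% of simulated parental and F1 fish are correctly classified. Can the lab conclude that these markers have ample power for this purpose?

The usual danger with a selected panel is that markers chosen partly for lucky frequency differences are then evaluated on the same fish. Your random split prevents that. The 100 remaining fish per stock supply about 200 allele copies per locus, so each frequency has a standard error of at most about 0.035, small beside the differences behind an Fst of 0.30.

Pooling might suggest unequal DNA contributions, but each fish has its own array and only the filtered calls are combined, so every called fish counts equally. What pooling does discard is which alleles occur together in individuals. The simulations must rebuild fish by drawing alleles independently, which would mislead with linked markers, large families or hidden admixture. Your markers are unlinked and your fish are unrelated and pure, so little of relevance is lost. An F1 receives one allele from each stock at every locus, and stock frequencies are exactly what is needed to simulate that.

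The result also makes sense on a rough calculation. That Fst implies allele frequency differences of around 0.4 to 0.5. On a scale running from zero for wild fish to one for hatchery fish, 96 such loci give an individual standard deviation of about 0.07. F1 fish centre on 0.5, more than three standard deviations from either classification boundary, so 99% accuracy is unsurprising.

A few markers may fail when transferred from the array to qPCR assays, but losing even a tenth would widen that spread by only about 5%. Having one machine limits your throughput without reducing the information per fish. Backcrosses and other wild populations would be harder, but neither is part of your stated purpose.

Yes, you can conclude that these markers have ample power to recognize F1 hybrids between these two stocks. The risk that the simulations materially overstate it is small, so go ahead with the panel as planned.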